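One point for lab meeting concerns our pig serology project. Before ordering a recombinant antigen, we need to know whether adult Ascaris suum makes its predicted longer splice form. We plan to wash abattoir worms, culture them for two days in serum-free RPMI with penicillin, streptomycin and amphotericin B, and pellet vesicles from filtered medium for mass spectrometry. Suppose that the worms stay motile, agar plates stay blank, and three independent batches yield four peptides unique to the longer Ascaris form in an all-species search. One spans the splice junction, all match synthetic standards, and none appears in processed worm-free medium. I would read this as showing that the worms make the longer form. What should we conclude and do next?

Finding a protein in culture medium identifies its maker only if nothing else in the flask could have supplied it. These worms come from a pig's intestine, so I cannot treat them like a clean cell line. They may carry host protein and gut microbes through the washes, and blank agar plates do not exclude organisms that are suppressed by antibiotics or will not grow on agar.

Does that threaten this particular claim? It would if I were measuring total vesicles, an enzyme activity or a widely shared metabolite. But my evidence is sequence, and four peptides are unique to the longer Ascaris form in a search that includes pigs and microbes. An unsequenced organism might match one by chance, but matching all four, including the predicted junction, is not credible.

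Could I be mistaking the shorter form for the longer one? The shorter form cannot supply these peptides, and the junction peptide shows that the predicted join was made and translated. Misassigned spectra are a real hazard when searching for predicted isoforms, but agreement with synthetic standards across three independent batches answers that. Contamination from reagents or handling, including stray standard, ought to show up in the processed worm-free medium too, and it does not.

That leaves the culture itself. Motile worms can still shed cells, eggs or gut contents, and a pellet can contain protein that was never inside a vesicle. Those possibilities would matter if I were claiming a route of secretion, but the protein would still be of worm origin. Two days in RPMI might change its abundance, though I see no particular reason to think that culture creates a splice form otherwise absent from adults. Whether infected pigs raise antibodies against it remains open, and that is the question I need the antigen to answer.

None of these alternatives gives me grounds for another experiment first. With those results I would be very confident that adult Ascaris suum makes the longer form, and I will tell the lab that we should order the recombinant antigen.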